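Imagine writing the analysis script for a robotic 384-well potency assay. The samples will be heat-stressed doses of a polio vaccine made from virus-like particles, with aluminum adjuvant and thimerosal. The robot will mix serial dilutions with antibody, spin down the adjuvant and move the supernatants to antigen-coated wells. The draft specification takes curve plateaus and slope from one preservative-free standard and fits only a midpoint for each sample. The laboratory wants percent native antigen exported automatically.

Thimerosal stays in the supernatant when the adjuvant is pelleted, so the robot will carry some onto the plate from every vaccine sample and none from the standard.

**Question 1. Why does that matter to the script?**

Borrowing plateaus and slope assumes that standard and sample curves have the same shape. For type 1 and type 3 poliovirus-like particles on aluminum phosphate, 0.005% thimerosal lowers the maximum optical density (OD) and changes the slope without heating, possibly through an effect on the coating antigen, the antibody or the sample particles. The script interprets lower OD as more antigen, so it could export inflated potencies.

**Question 2. What should the robot run before the specification is approved?**

It should run one plate of antibody with dilutions of antigen-free placebo, unstressed vaccine at 100% antigen and unstressed vaccine at 50%. Each is prepared both without thimerosal and with the full product concentration. Fit the vaccine curves freely, compare their plateaus and slopes, and calculate recovery against preserved and unpreserved references. The placebo is the most telling control, since it contains no particles to damage or to capture antibody. A fall in its signal demonstrates assay interference. A difference limited to antigen-containing wells calls for an investigation of sample damage.

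**Question 3. If the placebo signal falls, what should be programmed?**

Start by assigning each sample an unstressed 4 °C reference of identical formulation, diluted alongside it. Fit that reference to

OD = bottom + (top − bottom)/(1 + (x/EC50)^slope),

where x is nominal antigen concentration. Freeze top, bottom and slope for its samples, and calculate 100 × reference EC50/sample EC50.

Label the output as relative to the refrigerated reference, whose own losses are invisible in this ratio. Include an unpreserved arm with its own reference, but treat the gap between references as damage only after interference is removed.

Enable automatic export only when recovery is 80–120% and relative standard deviation is 20% or less. Otherwise, block it and try removing thimerosal or equalizing it across wells.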